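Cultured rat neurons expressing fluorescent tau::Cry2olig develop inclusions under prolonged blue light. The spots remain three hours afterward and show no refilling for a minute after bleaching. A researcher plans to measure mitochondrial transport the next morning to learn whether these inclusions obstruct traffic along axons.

Exponential loss leaves a fraction 2^(−t/h), where h is the half-life. If h is six hours, 99.8% survives one minute, but only 12.5% survives eighteen hours. Apparent immobility therefore cannot establish permanence. Worm TDP-43::Cry2olig inclusions can be immobile at six hours yet dissolve around twelve, with signal eventually turning mainly nuclear.

Evidence across labs is mixed, so time your own inclusions. Count them per fixed axon length in separate dishes after 0, 1, 6, 12, 16 and 24 dark hours. Subtract matched unlit counts, and measure transport while that excess remains near its initial value.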